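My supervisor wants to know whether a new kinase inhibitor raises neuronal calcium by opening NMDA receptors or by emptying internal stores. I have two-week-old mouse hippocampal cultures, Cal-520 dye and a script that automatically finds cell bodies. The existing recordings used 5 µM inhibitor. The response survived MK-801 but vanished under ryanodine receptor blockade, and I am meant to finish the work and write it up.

These traces arise when a script keeps bright cell bodies and discards everything between them. Somata are rich in ryanodine-sensitive stores, whereas NMDA receptors cluster on dendrites. I could therefore get both blocker results while missing substantial influx. Above all, I need to look beyond the soma and measure entry directly.

1. I will run vehicle and several inhibitor concentrations, since somatic MK-801 sensitivity may emerge only at higher ones. Each gets no blocker, 0.5 µM MK-801, store blockade or both. I will verify MK-801 against glutamate. For stores, I will try 200 µM ryanodine with 2.5 µM bastadin 12, as ryanodine alone sometimes fails.

2. I will choose fields with neurites in focus and apply fixed rules to baseline images to mask somata, neurites and all cellular area. Each mask must register an NMDA response. Keeping neurites separate stops bright somata from drowning them out.

3. After subtracting background, I will compute (F − F₀)/F₀ using each mask's baseline as F₀. I will inspect it near one and five minutes, because block may show better late.

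4. In sister cultures, I will add ⁴⁵Ca with the inhibitor for ten minutes, wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count. Whole-well fluorescence is too insensitive and prone to drift to replace this.

5. Because blockers move basal uptake, I will calculate fractional block as 1 − (inhibitor with blocker − blocker alone)/(inhibitor − vehicle). I will not merge uptake and fluorescence into source percentages.

If MK-801 blocks evoked uptake, I will report NMDA receptor involvement, possibly indirect. If that uptake survives store blockade, it probably does not require release. The dendritic explanation has thin support, and my neurite traces will test it. Until then, my draft will say that the somatic rise is store-dependent and entry elsewhere is unresolved.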